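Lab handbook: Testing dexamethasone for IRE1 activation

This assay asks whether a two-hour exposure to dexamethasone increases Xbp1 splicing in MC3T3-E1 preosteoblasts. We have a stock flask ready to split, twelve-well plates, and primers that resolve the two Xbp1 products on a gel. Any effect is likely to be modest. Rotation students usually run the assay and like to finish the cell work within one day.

1. Seed the day before, at least 24 hours ahead of dosing. Replating alone causes substantial splicing in this line, which peaks near 6 hours and subsides by 24. Morning seeding would put an afternoon harvest near that peak, where a modest drug effect could disappear.
2. Keep the wait even if you lift cells with EDTA alone. The response follows spreading and occurs without trypsin.
3. Allow for about one doubling daily, so that wells stay subconfluent. Use and record one plate type and one seeding time, because both affect background.
4. Harvest dexamethasone and vehicle wells together, along with wells given 2 mM DTT for 6 hours to show that splicing is detectable.
5. Amplify across the 26-nucleotide intron and divide spliced intensity by the sum of both bands. Report vehicle fractions beside fold changes so that readers can judge the baseline.
6. Compare vehicle with a subconfluent culture untouched for about 48 hours. If vehicle is higher, extend the recovery, since subtracting background is unreliable as splicing saturates.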